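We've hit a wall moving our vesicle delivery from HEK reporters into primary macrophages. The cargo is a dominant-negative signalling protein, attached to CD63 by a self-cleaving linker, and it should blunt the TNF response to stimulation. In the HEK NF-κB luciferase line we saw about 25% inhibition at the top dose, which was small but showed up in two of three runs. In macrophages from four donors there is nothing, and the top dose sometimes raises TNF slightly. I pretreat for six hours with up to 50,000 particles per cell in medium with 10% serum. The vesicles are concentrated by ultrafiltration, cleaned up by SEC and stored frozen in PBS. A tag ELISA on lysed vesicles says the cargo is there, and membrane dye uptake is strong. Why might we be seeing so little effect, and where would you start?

Most likely, too little cargo reaches the cytosol. A dominant negative usually has to match or outnumber the endogenous protein, and 25% inhibition in two of three HEK runs suggests delivery was marginal already. Macrophages are also very good at degrading what they engulf, and dye uptake says nothing about escape.

These are the causes I'd consider, in order:

- Endosomal escape is poor. If you have no fusogen, add VSV-G at about 10% of producer DNA, with matched empty vesicles because it can itself stimulate macrophages.
- There is too little free, luminal cargo. ELISA also counts uncleaved and external protein. Blot against a standard to estimate cleavage and copies per particle, and test proteinase K protection with and without Triton. Fix the linker or anchor if either is poor. If your linker is NS3 and you produce with its inhibitor, first try leaving the drug out, since cargo tends to stay tethered after washout.
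- The prep is stimulating the cells and masking inhibition. The TNF rise could reflect endotoxin or plasmid DNA. Test vesicles without stimulus, measure endotoxin, check producers for mycoplasma and add nuclease before SEC.
- Freezing in plain PBS is costing activity. Compare fresh material, and store with 25 mM trehalose and 0.2% low-endotoxin albumin.
- The assay is too demanding. Use a half-maximal stimulus, try pretreating for two hours as well as six, and read TNF at about four hours.

I'd start by expressing the cargo directly in macrophages, using modified mRNA alongside a control mRNA. If that doesn't blunt TNF, better vesicles won't help, and you need a different cargo or target. Run the blot in parallel.

If the cargo works, compare fresh vesicles with and without VSV-G in HEK cells. A HiBiT tag on the cargo, with LgBiT in the recipients, gives a direct measure of cytosolic delivery. Return to donors once HEK inhibition is strong and reproducible, including an inactive cargo control at matched particle numbers. If delivery improves but inhibition stays weak, switch to something catalytic, such as a degrader, or use the mRNA itself.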